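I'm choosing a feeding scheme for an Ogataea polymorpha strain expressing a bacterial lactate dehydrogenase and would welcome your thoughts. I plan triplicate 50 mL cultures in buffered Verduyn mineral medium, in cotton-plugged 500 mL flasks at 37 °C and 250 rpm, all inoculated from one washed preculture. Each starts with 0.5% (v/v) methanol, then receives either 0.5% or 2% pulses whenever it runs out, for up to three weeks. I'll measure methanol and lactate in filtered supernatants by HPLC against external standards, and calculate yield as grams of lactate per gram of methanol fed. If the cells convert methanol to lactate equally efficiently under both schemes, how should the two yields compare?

Methanol fed equals methanol consumed only if little escapes, so evaporation has to be set against uptake. The pulses supply about 4 and 16 g/L. At 37 °C, methanol's air-to-water concentration ratio is roughly 0.0004. If the cotton plug allows an effective exchange of roughly 10 to 20 litres of air daily, a 50 mL culture loses on the order of 10% of its current methanol per day.

Evaporation scales with concentration, whereas uptake is largely saturated at these levels and is set by biomass and oxygen supply. At a rough uptake of 4 g/L per day, a small pulse lasts about one day and loses 5% to the air, while a large pulse lasts over three days and loses about 16%. At 1 g/L per day, plausible for a slow or ageing culture, the pulses last about three and ten days and lose roughly 16% and 40%. The error therefore does not cancel between schemes. Keeping the difference below about 5% would require sustained uptake near 10 g/L per day, which is optimistic over three weeks as nutrients run down. Any inhibition by 2% methanol would widen the gap.

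Water also evaporates, perhaps 5 to 15 mL over the run. This concentrates lactate and inflates yields calculated from the starting volume, but it affects both schemes similarly over equal times and will not remove their difference.

The 2% scheme should therefore show the lower calculated yield, by roughly 10 to 30%, even with identical cellular efficiency, and both yields will understate the true conversion. Cell-free flasks with the same plugs and both methanol levels would give the evaporation constant. Applying it to each culture's measured methanol time course, subtracting that loss and any residual methanol from the amount fed, and tracking volumes by weight should bring the two yields together.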